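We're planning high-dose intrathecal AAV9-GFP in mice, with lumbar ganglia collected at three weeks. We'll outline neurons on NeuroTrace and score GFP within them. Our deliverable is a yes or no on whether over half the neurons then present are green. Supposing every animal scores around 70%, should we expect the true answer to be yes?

Best answer: You're choosing cells by a stain that treatment can weaken, which misleads when the lost cells would change the conclusion. After this treatment, some intensely green neurons lack NeuroTrace, probably from overexpression stress, and satellite cell nodules replace others. That can understate transduction and conceal toxicity.

However, you only need to exceed one half among the neurons present. Each missed green neuron would add one to both numerator and denominator, pushing 70% upward. Neurons already lost fall outside your question.

So expect yes. Outline blind as planned, set one GFP threshold from identically processed untransduced ganglia, and report that most surviving neurons are transduced.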